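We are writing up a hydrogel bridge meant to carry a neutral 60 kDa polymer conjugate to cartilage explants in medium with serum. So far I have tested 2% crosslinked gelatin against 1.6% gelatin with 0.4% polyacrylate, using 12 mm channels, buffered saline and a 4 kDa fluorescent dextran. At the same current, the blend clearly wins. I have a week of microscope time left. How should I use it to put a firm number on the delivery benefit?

Spend most of it varying tracer size, since more 4 kDa replicates could just sharpen the wrong number. Even in gels this dilute, a conjugate-sized molecule may have only half the small tracer's mobility in gelatin, while polyacrylate can turn that loss into a gain. You could be understating the benefit by a factor of about three.

1. Put neutral 4, 20 and 60 kDa dextrans through both recipes, using three or more channels each.
2. Work in your explant medium, because serum can slow transport substantially.
3. Record each channel's resistance R. At current I, your field is IR divided by 0.012 m. Recheck R during long runs, as a rise may mean polyacrylate is escaping.
4. Image with power on, then equally long with it off. Divide the difference in front speeds by the field.
5. Report a blend-to-gelatin ratio at every size, and headline the one closest to your conjugate.

Experience elsewhere is mixed, so plot both size trends to see what your recipes actually do. If either slopes, describe your values as tracer transport rather than fluid velocity. If one rises, also test the dextran for residual charge.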